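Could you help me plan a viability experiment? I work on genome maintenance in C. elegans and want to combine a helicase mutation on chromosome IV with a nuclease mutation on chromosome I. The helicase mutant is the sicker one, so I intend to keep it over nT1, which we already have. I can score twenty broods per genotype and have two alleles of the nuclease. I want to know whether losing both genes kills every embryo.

A quick count from that stock could make partial lethality look complete. Homozygotes can give different results depending on the balancer their parents carried. With him-6 plus mus-81 or slx-1, the nT1 route gives no survivors, whereas hT2 leaves about one egg in five or six viable. The reason is unknown, direct evidence is limited, and your pair may behave differently.

Put your effort into a second route before scoring extra broods. Outcross at least four times, then place the nuclease mutation over GFP-marked hT2, after checking that hT2 covers it. Keep the helicase mutation homozygous and freeze the stock early. If that stock is too sick, genotype offspring of unbalanced heterozygotes instead.

Pick first-generation homozygous L4s and measure the fraction of their eggs that hatch. Compare it with the product of the single-mutant fractions. Separately, attempt several generations without a balancer, genotype survivors, and repeat with your second allele.

Claim complete lethality only if independent routes both give zero. If they disagree, publish both and favor the one backed by propagation and the second allele.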